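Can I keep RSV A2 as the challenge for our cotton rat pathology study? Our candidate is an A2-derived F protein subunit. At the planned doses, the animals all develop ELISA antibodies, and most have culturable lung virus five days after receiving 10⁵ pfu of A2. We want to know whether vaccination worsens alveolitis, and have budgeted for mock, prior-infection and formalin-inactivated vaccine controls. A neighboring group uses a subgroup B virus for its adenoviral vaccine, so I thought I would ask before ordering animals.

Copying your neighbors would cost you a new round of dose finding to obtain animals you already have. Keep A2.

A subgroup B challenge, paired with barely immunizing doses, is useful when a potent vectored vaccine protects the lungs of nearly every seroconverter against the matched strain. Hardly any animal then has both antibodies and replicating virus, and a larger inoculum does not fix that. You report that most of your antibody-positive rats have culturable lung virus after A2, so your design already supplies the combination that matters.

Go ahead with your planned doses. Collect serum before challenge, give 10⁵ pfu, and take lungs on day five for titration and blinded histology. First confirm that formalin-inactivated vaccine produces significantly more alveolitis than mock vaccination or prior infection. Then compare your vaccinated animals with all three controls, showing infected and protected animals separately. Score the plaque-negative lungs just as carefully, because protein vaccines can enhance pathology without culturable virus. Even a clean result cannot rule out risk in infants.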